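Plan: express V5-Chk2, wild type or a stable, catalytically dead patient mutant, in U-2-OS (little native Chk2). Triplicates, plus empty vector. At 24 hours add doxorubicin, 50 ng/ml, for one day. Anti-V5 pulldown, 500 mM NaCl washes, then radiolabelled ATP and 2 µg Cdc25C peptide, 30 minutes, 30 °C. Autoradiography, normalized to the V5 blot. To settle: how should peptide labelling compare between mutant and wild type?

Let's follow the kinase from the cell to the film. We express both versions, and doxorubicin damages DNA, prompting ATM to phosphorylate Chk2, which dimerizes and activates itself. The mutant is stable, so we should recover comparable amounts, and the V5 blot corrects modest differences.

What else rides onto our beads? The dead protein could pair with native Chk2 and bring an active partner along. To blur the comparison, that partner would have to supply a sizeable share of the wild-type activity. Here native Chk2 is scarce relative to the expressed protein, and the activation dimers tend to separate, so we expect a trace at most. Other Cdc25C kinases, such as Chk1, should mostly stay in the lysate or leave in the 500 mM salt washes. Empty vector shows us whatever sticks to the beads regardless.

Now we follow the phosphate. It can remain in ATP, go onto Chk2 itself or go onto the peptide, and separating by size lets us count only the peptide. Could that run out? If it is a short peptide, 2 µg is roughly a nanomole, against perhaps a picomole of kinase. Even if the wild-type reaction levels off within 30 minutes, we would only understate the gap, because a dead enzyme cannot catch up.

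So we expect strong peptide labelling with wild type and labelling at or near the empty-vector level with the mutant, despite similar V5 bands. After background subtraction and normalization, the mutant should be close to zero, roughly a few percent of wild type or less.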